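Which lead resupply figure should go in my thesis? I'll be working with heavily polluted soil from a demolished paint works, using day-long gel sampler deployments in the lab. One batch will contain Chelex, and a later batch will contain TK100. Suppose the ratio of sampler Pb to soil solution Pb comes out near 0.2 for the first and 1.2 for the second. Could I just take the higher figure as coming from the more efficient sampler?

Numbers like those arise because a DGT sampler collects both dissolved Pb and whatever the soil releases during deployment, including anything the sampler itself frees. In heavily contaminated soil, TK100 gives about three to ten times the Chelex reading, probably because it releases protons that dislodge sorbed Pb. Ordinary resupply can only hold the ratio up towards 1, so, barring measurement error, 1.2 signals mobilization. A value below 1 wouldn't rule that out.

Don't blame the resin yet, though. Your batches will differ in run, elution and recovery correction, and those could contribute. Put both sampler types in a stirred, pH-buffered solution of known Pb concentration and correct any calibration error. Then deploy them together in your soil and measure pH at each face. A remaining gap with acidification at TK100 favours Chelex, whereas one without acidification leaves the cause open.

TK100 is the right pick for Sr or combined Sr and Pb isotopes. For your thesis, lead with the Chelex figure as the best available estimate, without claiming it is the proven true value.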